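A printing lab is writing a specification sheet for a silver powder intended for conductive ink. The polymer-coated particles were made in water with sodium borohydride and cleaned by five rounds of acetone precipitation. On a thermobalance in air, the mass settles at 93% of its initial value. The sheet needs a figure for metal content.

Borohydride ends up as sodium borate, which acetone can throw down with the particles in every round. Heating destroys the polymer but only dehydrates this salt. Thus 0.93 = silver fraction + dry borate fraction, and silver can be anything up to 93%, however steady the trace.

To separate the terms, dissolve a known mass m of powder in nitric acid and determine its silver concentration c by plasma emission spectroscopy. For a solution volume V, the silver fraction is cV/m. Put that value on the sheet.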